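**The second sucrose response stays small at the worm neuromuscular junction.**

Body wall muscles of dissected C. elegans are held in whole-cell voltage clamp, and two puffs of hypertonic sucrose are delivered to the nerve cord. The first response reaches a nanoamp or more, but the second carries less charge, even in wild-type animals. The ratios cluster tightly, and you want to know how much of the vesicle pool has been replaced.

Check the recording first. Sucrose can raise access resistance, which shrinks large currents reproducibly enough to mimic incomplete refilling. A doubling within 40 s is possible, but the evidence is limited and may not carry over to worms.

Add a −5 mV step about 100 ms before each puff, and calculate resistance as step size divided by peak capacitive current. Multiply each response peak by its uncompensated resistance to see how much driving force was lost. Report uncorrected ratios as relative recovery, and compare strains only after checking that their amplitudes and resistance changes are similar.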